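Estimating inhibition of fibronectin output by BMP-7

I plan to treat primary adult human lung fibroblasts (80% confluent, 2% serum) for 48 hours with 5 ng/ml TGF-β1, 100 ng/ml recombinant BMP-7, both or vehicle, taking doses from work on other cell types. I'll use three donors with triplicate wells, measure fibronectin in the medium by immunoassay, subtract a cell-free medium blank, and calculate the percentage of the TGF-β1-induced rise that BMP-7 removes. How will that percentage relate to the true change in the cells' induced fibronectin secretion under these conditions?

A fibroblast in these wells remains attached, has some serum support and encounters ligands that signal within minutes, with fibronectin output rising over subsequent hours. Borrowed doses could mislead if they killed cells, but mimicking 50% inhibition of a threefold induction would require losing roughly a third of them, and doing so early. These are ordinary signalling concentrations, and TGF-β1 generally favours fibroblast survival. Such losses are unlikely, and near confluence in 2% serum also limits differences in proliferation.

Once secreted, a fibronectin molecule either stays dissolved or joins the matrix, and TGF-β1 promotes that assembly. The medium therefore understates total secretion. A constant retained fraction cancels from the percentage, however, and a shifting one matters only modestly if it follows activation. As a rough illustration, outputs of 100, 300 and 200 units for vehicle, TGF-β1 and both, with 70%, 60% and 65% remaining soluble, give 45% inhibition against a true 50%. Serious distortion would require BMP-7 to alter assembly strongly and independently, which nothing here suggests.

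The percentage should therefore approximate the true reduction in induced secretion accumulated over 48 hours. A value near zero would credibly indicate little inhibition at this dose, provided TGF-β1 produces a clear rise.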